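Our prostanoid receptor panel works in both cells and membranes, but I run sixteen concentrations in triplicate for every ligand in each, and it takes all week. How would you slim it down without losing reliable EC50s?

I'd use eight concentrations in duplicate and run the full panel in just one preparation. That takes each curve from 48 wells to 16, even before you drop the second format.

1. Check the design on your existing data. Refit using alternate concentrations and two replicates, and accept it if pEC50s generally stay within about 0.2 log units.

2. Centre the range on the expected EC50 for that preparation. Prostanoid receptors can lose affinity when cells are disrupted, so membranes may need 10 to 30 times more ligand. This varies between receptors and labs, so check your existing curves first. Eight half-log steps suit known ligands. For unknowns, locate the response with tenfold steps first, and keep ten to twelve points for shallow or biphasic curves.

3. Choose cells for cellular potency, or membranes for convenience and batch consistency. Repeat only key ligands and surprises in the other format, and don't pool EC50s between them.

4. Screen likely inactive ligand and receptor pairs at 1 and 10 µM, and run curves only on hits.

5. Keep vehicle and a reference agonist curve on every plate, so you can spot drift and recognize partial agonists.

6. Keep three independent experiments, because variation between days usually matters more than a third well. Average the pEC50s, and report a limit when a curve doesn't plateau.

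To save pipetting too, prepare one master dilution series in DMSO for all receptors and freeze sealed, single-use copies. Make aqueous dilutions on the day.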